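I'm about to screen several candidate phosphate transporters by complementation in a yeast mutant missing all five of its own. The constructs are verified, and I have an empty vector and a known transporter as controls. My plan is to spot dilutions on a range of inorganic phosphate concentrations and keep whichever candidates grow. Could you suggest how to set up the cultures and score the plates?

Pour your phosphate range twice, including zero, and add 1 mM glycerol-3-phosphate to one set. Phosphate alone makes each candidate carry the entire phosphorus demand, so you could discard weak ones that would show with some basal growth. Use the same supplement in precultures, then wash and starve for four hours before spotting. Read supplemented plates at about three days and the others through day six. Outgrowing the empty vector only with the supplement suggests weak activity if the advantage requires phosphate. Supporting evidence is sparse, so check such hits by radiotracer uptake.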